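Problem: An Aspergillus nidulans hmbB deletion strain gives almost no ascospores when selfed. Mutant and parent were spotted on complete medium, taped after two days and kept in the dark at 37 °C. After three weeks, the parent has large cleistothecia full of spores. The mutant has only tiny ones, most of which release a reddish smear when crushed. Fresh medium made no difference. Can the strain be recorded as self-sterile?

Likely cause: This mutant seems to need intermediate oxygen restriction. Both taped plates and unsealed plates of ordinary depth can understate its spore yield several hundredfold. The parent fruits either way, so it gives no warning.

Remedy: Pour 40–45 mL of complete medium per 9 cm dish, spot each strain so that colonies keep free edges, and leave the lids unsealed throughout. Incubate in darkness at 37 °C, outside airtight boxes, and watch for drying.

Search the colony perimeter for the few cleistothecia about 200 µm across. Record their frequency and score them apart from the miniatures. Clean, measure and individually crush at least ten, counting under the microscope so that reddish granules are not taken for spores.

Harvest separate plates at two, four and six weeks. Expect yield to climb roughly tenfold each fortnight while viability falls from around 1% toward zero. For live spores, four weeks is a fair compromise, provided you plate at least 100,000.

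Check: The evidence is limited and oxygen's role is inferred, so run taped and ordinary unsealed plates alongside.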